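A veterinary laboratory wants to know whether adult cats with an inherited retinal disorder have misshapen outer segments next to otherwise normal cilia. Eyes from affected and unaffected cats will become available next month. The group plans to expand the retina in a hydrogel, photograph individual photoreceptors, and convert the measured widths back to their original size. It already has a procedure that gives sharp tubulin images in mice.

Start with how a measured width arises:

measured width = original width × expansion factor × distortion from preparation.

Dividing by the expansion factor recovers the original only if the last term is near one. Uneven swelling makes that term vary from place to place, so no single correction removes it, and it could pass for disease.

Distortion also depends on the structure. The connecting cilium has a microtubule scaffold, whereas the outer segment is mostly stacked membrane. This probably explains why, in dogs, the mouse fixation of 15 minutes in 4% paraformaldehyde (PFA) spares cilia but wrecks outer segments. Sharp tubulin therefore cannot vouch for the whole cell.

It follows that damage must be prevented at fixation. More crosslinking might seem to threaten the expansion factor, but dog retina fixed about a hundred times longer still expands roughly fourfold. This leads to the following procedure.

1. Remove cornea, lens and vitreous. **Give the eyecup 3 hours in 4% PFA and then 24 hours in 2% PFA.** Support for this is modest and comes from dogs, so first compare it with 15 minutes in fellow eyes from unaffected cats.
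2. Punch 5 mm discs and detach the pigment epithelium.
3. Anchor with 2% acrylamide and 1.4% formaldehyde overnight at 37°C.
4. Allow 90 minutes in initiator-free monomer, then gel with initiators for 45 minutes on ice and 60 at 37°C.
5. Heat in SDS buffer for the full 90 minutes at 95°C, expand and stain.
6. Assess distortion by comparing rhodopsin and cone arrestin outlines with unexpanded tissue.
7. Assess expansion as final/initial gel diameter, about 4.2, and as ciliary acetylated tubulin width/201 nm, about 3.8. The latter assumes cats share the mouse connecting cilium width.
8. Check antibody signal, with centrin inside the axoneme and CEP290 outside.

Use the schedule that performs better for both groups of cats.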